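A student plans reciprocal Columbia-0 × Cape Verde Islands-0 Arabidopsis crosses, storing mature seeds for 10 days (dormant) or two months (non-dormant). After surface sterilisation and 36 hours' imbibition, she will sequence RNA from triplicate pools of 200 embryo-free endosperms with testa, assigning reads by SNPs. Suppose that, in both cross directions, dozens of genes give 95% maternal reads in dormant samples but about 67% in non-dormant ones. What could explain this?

Let's begin with genome dosage. Endosperm carries two maternal genomes and one paternal, so equal expression per copy gives 67% maternal reads. At 95%, the ratio has moved from 2:1 to 19:1, making each maternal copy roughly ten times as productive as the paternal one. Because we see this in both cross directions, an accession-specific promoter or mapping bias won't explain it, since either would favour the same accession whichever parent supplied it.

Next we should ask about the testa, which is entirely maternal. How much RNA would it need to contribute? If it supplies a fraction f of a gene's reads, we have 0.67 + 0.33f = 0.95, so f is about 0.85. The coat would have to supply nearly six times as much of that transcript as the endosperm, and then almost none after storage. That would be a serious possibility in developing seeds, where the coat is alive. In mature seeds, however, its cells have died and their contents have largely degraded, while the endosperm is alive and has had 36 hours to transcribe. Residual coat RNA is very unlikely to outweigh it sixfold.

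Could we be running out of molecules? With very roughly a thousand or more endosperm cells per seed, each pool holds hundreds of thousands of cells. Given around 100 independent informative reads for a gene, sampling error near 67% is about five percentage points, against a shift of 28. Only poorly covered genes are vulnerable.

Our likeliest explanation is therefore dormancy-associated genomic imprinting in the endosperm. These genes are expressed preferentially from maternal alleles in imbibed dormant seeds, and after-ripening removes that preference, restoring the ordinary 2:1 ratio. Allele-specific abundances will help show whether paternal expression rises or maternal expression falls. The pattern could contribute to maternal control of dormancy, although it doesn't by itself show that these genes cause dormancy.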